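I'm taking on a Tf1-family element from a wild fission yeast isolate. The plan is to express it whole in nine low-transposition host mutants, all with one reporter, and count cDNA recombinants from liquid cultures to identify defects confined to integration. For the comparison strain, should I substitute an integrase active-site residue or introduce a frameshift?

Most people would worry about patch assays missing modest reductions, but I'll have liquid counts. The real issue is how much each control takes away. A change can knock out neighbouring functions and make the targeted one seem responsible for it all. I remember that disabling parkin's protein-tagging site can also impair its gene repression, exaggerating the role of tagging.

My frameshift would discard all of integrase, which the nine mutants still encode. I suspect it would score low and make early defects look late.

In Tf1 itself, noncatalytic integrase lifts recombination from about 45% of wild type to 67%, so a frameshift-level mutant is a third shy of being integration-specific. I'll take the substitution route and measure this element's own baseline. I'll make three alleles, check for normal protein and cDNA with no integration, and require candidates to come close to their mean or exceed it.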